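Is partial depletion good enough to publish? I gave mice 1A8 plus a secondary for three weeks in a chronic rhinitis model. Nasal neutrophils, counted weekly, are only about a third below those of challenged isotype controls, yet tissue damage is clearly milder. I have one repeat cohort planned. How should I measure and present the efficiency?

Present it separately for Siglec-F+ and Siglec-F− neutrophils at every timepoint. Both live in the nose, and sustained treatment can remove the Siglec-F+ cells much more reliably. An overall drop of a third might mean that one population is almost gone, which would change what your result means.

In the repeat, label blood cells with intravenous anti-CD45 just before collection. Give Siglec-F its own channel and do not dump CD11c+ cells. After surface staining, fix and permeabilise for Ly6G, or antibody-coated survivors will look depleted. Take live singlets that are CD11b+, Ly6G+ and free of the injected label, then place the Siglec-F gate using a fluorescence-minus-one control.

For each subset and week, divide the mean treated cell count by the mean isotype count, subtract that ratio from one, and multiply by 100. Show confidence intervals, absolute counts and frequencies beside your totals.

Treat the imbalance as something to check in those plots, since the evidence is scant and other groups' experience varies. If mainly one subset fell, the milder damage implicates it. It does not prove sole responsibility, because 1A8 targets both.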